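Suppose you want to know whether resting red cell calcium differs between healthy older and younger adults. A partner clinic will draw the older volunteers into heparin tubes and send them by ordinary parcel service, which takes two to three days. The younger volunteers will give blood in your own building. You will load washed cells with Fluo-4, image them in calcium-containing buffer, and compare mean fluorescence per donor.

**1. Which change matters most?**

Collect into citrate-phosphate-dextrose-adenine (CPDA), ship the whole blood at 4°C, and image within 72 hours. Give both age groups the same tubes, temperature and delay.

**2. Why could the original plan mislead you?**

Healthy human red cells left in heparin or EDTA at room temperature develop a higher resting Fluo-4 signal within three days. Only the older group's blood would travel, so storage could pass for an effect of age. How much of that brightening is calcium, and how much is changed dye behavior, is unsettled.

**3. How will you know that your handling is adequate?**

Findings vary between laboratories, so test it. Hold blood from several donors under your planned conditions, then draw fresh heparin blood from those same people. Load and image both identically in one session. Adopt the handling if hemolysis stays near fresh levels and the signal difference, scatter included, is small beside the age effect you seek. Otherwise, use a condition that passes or bring the volunteers to you.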